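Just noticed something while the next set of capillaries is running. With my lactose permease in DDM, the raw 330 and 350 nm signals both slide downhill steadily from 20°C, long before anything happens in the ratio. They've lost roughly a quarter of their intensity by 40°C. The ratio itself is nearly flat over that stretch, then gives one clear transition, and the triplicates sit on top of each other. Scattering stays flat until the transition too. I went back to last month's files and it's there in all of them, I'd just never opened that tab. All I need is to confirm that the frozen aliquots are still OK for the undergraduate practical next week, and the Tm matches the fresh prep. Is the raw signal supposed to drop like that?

Yes, that's normal. Tryptophan fluorescence falls as temperature rises because the excited state loses more energy without emitting light, and a quarter between 20 and 40°C is unremarkable. Both wavelengths fall together, so the ratio cancels it out.

With one clear transition, overlapping triplicates, no early scattering and a Tm matching the fresh prep, your frozen aliquots are fine for the practical. Thaw them on ice on the day, and keep a raw trace handy, as a student may well ask the same question.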